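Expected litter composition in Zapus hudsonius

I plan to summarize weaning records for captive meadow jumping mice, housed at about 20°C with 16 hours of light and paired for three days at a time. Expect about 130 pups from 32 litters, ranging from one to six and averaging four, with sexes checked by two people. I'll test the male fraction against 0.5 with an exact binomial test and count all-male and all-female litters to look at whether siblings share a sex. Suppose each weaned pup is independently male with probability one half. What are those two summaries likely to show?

The detail that matters for the litter count is that sizes run down to one. Small litters are often all one sex by chance, and a single pup always is. Under your assumption, a litter of n pups is single-sex with probability 2 × (1/2)^n. That is 100% for one pup, 50% for two, 25% for three, 12.5% for four, about 6% for five and about 3% for six.

Treating all 32 litters as having four pups would predict four single-sex litters, but variation in size raises that figure. For illustration, take one, three, six, nine, nine and four litters of sizes one to six respectively, which totals 130 pups. The expected number of single-sex litters is then about 5.8, with a standard deviation near 1.9. You should therefore expect roughly six, divided on average equally between all-male and all-female, and anything from about three to nine would be unremarkable. For your actual expectation, add up the probabilities for the litter sizes you observe. Singletons are best listed separately, since they say nothing about siblings.

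Litter size has no such effect on the overall sex ratio. Littermates would undermine the binomial test if their sexes were correlated, but you have specified independence, so all 130 pups count as separate observations. You should see about 65 males, with a standard deviation of about 5.7. Roughly 95% of such datasets will contain 54 to 76 males, a male fraction of about 0.42 to 0.58. The two-sided exact test will be nonsignificant at the 0.05 level across that range, and will reject by chance a little under 5% of the time.

The likely outcome is a male fraction near one half, a nonsignificant test, and a handful of single-sex litters, mostly the smaller ones, in the numbers that chance predicts.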